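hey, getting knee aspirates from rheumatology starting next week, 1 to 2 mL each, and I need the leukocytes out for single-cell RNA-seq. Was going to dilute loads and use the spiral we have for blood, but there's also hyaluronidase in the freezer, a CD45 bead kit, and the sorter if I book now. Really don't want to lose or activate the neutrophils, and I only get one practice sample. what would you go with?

I'd go with a short hyaluronidase treatment, a strainer and two gentle washes. Cells in an inflamed knee aspirate are mostly leukocytes already, so you probably don't need enrichment. Hyaluronan can upset spiral focusing even after heavy dilution, and beads and sorting both add handling that neutrophils dislike.

Ask for the fluid in EDTA, with a call at collection so you can start within 30 minutes or so. Take a count, dilute about fivefold in calcium- and magnesium-free PBS, and add hyaluronidase, starting around 50 U/mL for 10 to 15 minutes at room temperature. Give it longer only if it still strings from the tip. Check that your freezer stock is low in endotoxin, since crude preparations can activate cells.

Top up to 25 to 30 mL, strain at 70 µm and spin at 300 g for 10 minutes with a low brake. Wash again, strain at 40 µm and finish in EDTA-free PBS with 0.04% BSA and RNase inhibitor, at around 1,000 cells/µL. Use polypropylene tubes, don't vortex, and aim to load within two hours of aspiration.

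If a sample is bloody, add magnetic red cell depletion. I'd use the CD45 beads only if there are lots of non-leukocytes, and the sorter only for heavy debris or dead cells, with a 100 µm nozzle at low pressure. Book a backup slot if it's easy to cancel.

Split the practice sample between enzyme and dilution with washing alone. Compare neutrophil recovery, viability, CD11b and CD62L against a minimally handled aliquot. Rising CD11b and falling CD62L indicate activation. If washing alone recovers as many, keep the enzyme-free route as your fallback, but use one method across the study.

Finally, neutrophils contain so little RNA that default cell calling often discards them, so lower the UMI threshold and include intronic reads. If clinic timing is unpredictable, prompt fixation with a probe-based assay such as 10x Flex is the better option.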